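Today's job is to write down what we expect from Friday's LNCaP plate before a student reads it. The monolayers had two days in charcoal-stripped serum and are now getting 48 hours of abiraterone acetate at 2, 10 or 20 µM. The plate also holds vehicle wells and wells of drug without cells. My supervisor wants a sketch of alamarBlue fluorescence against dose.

My instinct is to slope the line down, but I will draw it climbing above vehicle, most clearly at 10 and 20 µM. Under these conditions, the drug appears to make each cell reduce more dye, while DNA and ATP stay level or slip slightly. The cell-free wells should look clean, so they will give no warning. I will request DNA measurements from matched wells and divide fluorescence by DNA, each blank-subtracted and relative to stripped-serum vehicle. The evidence comes from one laboratory, so our own ratio must establish how large the inflation is.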